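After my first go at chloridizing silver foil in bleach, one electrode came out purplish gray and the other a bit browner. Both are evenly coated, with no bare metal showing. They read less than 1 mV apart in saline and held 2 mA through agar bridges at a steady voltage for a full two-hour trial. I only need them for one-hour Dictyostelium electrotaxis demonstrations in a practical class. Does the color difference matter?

No, both electrodes are ready to use. Silver chloride ranges from purplish gray to brown depending on its thickness, grain size and light exposure. An offset below 1 mV and two steady hours at 2 mA are much better evidence of a good coating than the color.

Running current gradually consumes the chloride on the cathode, so swap the electrodes' roles between demonstrations. Reversing polarity halfway through does the same job and lets the students watch the cells turn around.

Afterwards, rinse them in distilled water and store them in the dark. If bare silver appears, or the voltage starts climbing despite fresh bridges, clean the foil and give it another 15 to 30 minutes in bleach.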